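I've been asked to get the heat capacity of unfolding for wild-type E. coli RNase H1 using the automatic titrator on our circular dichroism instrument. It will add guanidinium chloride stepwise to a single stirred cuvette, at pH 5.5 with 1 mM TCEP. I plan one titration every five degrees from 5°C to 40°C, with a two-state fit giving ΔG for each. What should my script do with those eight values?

The main decision is which temperatures go into the fit. This protein's apparent ΔG levels off below 15°C when it ought to fall. The effect depends on cysteine 63 and occurs even with TCEP present. It survives overnight incubation, so adding a few minutes between injections is no answer. Gibbs-Helmholtz cannot describe that shape, and feeding it all eight values would flatten the curve and lower ΔCp.

I'll have the script take the six values from 15°C upward and fit

ΔG(T) = ΔHm(1 − T/Tm) − ΔCp[(Tm − T) + T ln(T/Tm)],

with temperatures in kelvin, Tm the melting temperature and ΔHm the unfolding enthalpy there. A second pass will add the 5°C and 10°C values.

I need that second pass because six points constrain curvature less well than eight, and although the cutoff has been used before, its accuracy hasn't been measured against fitting everything. My report will lead with ΔCp from 15–40°C, state how far it moves with the cold titrations included, and list those two ΔG values separately.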